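Plankton recorders towed behind merchant ships go wherever trade takes them. Over decades, the water they sample can appear to cool while the surrounding ocean warms, possibly because routes creep into colder areas. Any trend is vulnerable in this way when its early and late observations come from different parts of the population.

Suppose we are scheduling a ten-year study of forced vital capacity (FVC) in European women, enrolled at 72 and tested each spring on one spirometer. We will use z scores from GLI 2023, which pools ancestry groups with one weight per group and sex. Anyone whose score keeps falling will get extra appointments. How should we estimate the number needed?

The women stay the same, but their yardstick is built from different people at each age. When membership changes along a curve, its slope records that turnover as well as real change.

Here age corresponds to the survey year, and ancestry mix to the shipping route. Europeans, whose predicted volumes are largest, dominate the oldest weighted data, which probably explains why the pooled curve declines more slowly. A woman following the older GLI 2012 curve will slide down the new scale, and could be recalled for apparent disease.

Fixed group weights do not fix the mix at every age, and a pooled fit need not stay between the group curves. At average height, GLI 2023 FVC overtakes even the 2012 European prediction at about 78 in women and 91 in men, after which switching lowers percent predicted. Before booking appointments, calculate the drift for hypothetical women who follow the 2012 trajectory at your participants' heights. Estimate recalls under both GLI 2023 and GLI 2012 Other, an average that preserves that trajectory, and report both if they disagree.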